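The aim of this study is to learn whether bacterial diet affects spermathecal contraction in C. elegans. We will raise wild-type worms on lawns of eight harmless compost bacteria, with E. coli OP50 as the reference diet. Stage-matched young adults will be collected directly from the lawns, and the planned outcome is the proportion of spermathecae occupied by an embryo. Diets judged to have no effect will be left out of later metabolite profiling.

Before any diet is excluded, we will film ovulation in immobilized worms raised on it. Occupancy can look normal in freely moving animals that fail about half their transits when held still, as happens with gpb-2 RNAi. My own suspicion is that body wall contractions help to empty a weak spermatheca. A diet may or may not produce such a state, but the count alone would not reveal it.

Worms from each lawn will be divided between counting and an initial five to ten movies. We will mount them on 5% agarose pads with 0.05 µm polystyrene beads and record one of the first three ovulations at one frame per second. A transit will be scored as failed if the embryo has not exited within 30 minutes. Empty vector and gpb-2 RNAi will serve as checks on the procedure.

Each diet's failure fraction will be compared with that of identically mounted OP50 worms and reported beside its occupancy. Effects confined to the movies will be described as defects under immobilization. Diets that raise either measure will proceed to profiling, and only those normal on both will be left out.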